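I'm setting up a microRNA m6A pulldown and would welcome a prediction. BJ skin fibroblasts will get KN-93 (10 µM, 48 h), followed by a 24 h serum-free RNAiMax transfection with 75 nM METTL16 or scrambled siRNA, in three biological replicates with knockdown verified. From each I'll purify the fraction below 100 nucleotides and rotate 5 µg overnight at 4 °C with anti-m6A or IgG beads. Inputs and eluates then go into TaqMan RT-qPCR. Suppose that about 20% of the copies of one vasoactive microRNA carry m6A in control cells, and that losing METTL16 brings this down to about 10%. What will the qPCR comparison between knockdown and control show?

Your pulldown counts copies captured by the antibody, so the eluate signal depends on both the abundance of the microRNA and the fraction methylated. A day of serum-free transfection could change abundance, and a twofold drop would mimic your proposed effect if you compared eluates alone. However, both arms receive the same KN-93 and transfection treatment, and dividing each eluate by its own input removes abundance differences, including any caused by METTL16 loss itself. That concern should not change the answer.

Nonspecific binding could compress the difference if it approached the specific recovery. For example, if the antibody captured half the methylated copies, you would recover 10% and 5% of input. A background of 0.5% would barely affect that ratio, and your IgG samples will give you an estimate of it. Methylation should not hide the copies from TaqMan either, since m6A still pairs with thymine and ordinary reverse transcriptases generally read through it.

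You should therefore see about half as much input-normalised, IgG-subtracted recovery in the knockdown as in the scrambled control. That corresponds to an eluate-minus-input Ct difference about one cycle larger after knockdown. If total abundance is unchanged, the inputs will match and the knockdown eluate will simply appear about one cycle later. Absolute recoveries will probably fall below 20% and 10% because capture and elution are incomplete, but the ratio should remain near 0.5. Use each microRNA's own input for this calculation, and avoid normalising eluates to U6, which is itself a METTL16 substrate.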